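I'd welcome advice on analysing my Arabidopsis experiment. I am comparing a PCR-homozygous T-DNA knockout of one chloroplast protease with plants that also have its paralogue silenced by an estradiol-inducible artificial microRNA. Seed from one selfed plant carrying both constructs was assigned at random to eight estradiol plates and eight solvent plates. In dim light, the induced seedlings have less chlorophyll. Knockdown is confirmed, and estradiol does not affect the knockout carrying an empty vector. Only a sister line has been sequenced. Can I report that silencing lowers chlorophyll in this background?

Yes, go ahead with the ordinary treatment comparison.

A sister line's sequence would be inadequate reassurance if you were comparing separately bred lines. Different founders from a PCR-homozygous stock can fix different rearrangements beside a shared insertion, and those then get mistaken for effects of the intended genotype.

Your two groups, however, are one plant's seed divided at random. No cross or single-plant selection separates them. Whatever lies beside the insertion, even if it is still segregating, has the same chance of entering either group. It cannot create a systematic difference between treatments, so you do not need to sequence the groups.

Calculate mean chlorophyll per unit fresh weight for each plate, since the plate received the treatment. Compare the eight induced values with the eight solvent values using Welch's t-test, and give the difference with its 95% confidence interval. Show the knockdown measurement and the empty-vector control alongside it. If the interval supports a decrease, report that inducing the silencing construct lowers chlorophyll in this knockout line under dim light.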